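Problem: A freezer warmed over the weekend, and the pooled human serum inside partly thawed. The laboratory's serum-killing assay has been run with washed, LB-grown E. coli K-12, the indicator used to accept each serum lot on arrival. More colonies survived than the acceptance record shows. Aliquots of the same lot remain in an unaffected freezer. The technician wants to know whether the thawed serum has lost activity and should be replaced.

Growth medium becomes a concern when a serum assay is used to predict the fate of bacteria leaving the gut. A strain killed after growth in LB may multiply in serum after growth in minimal medium, so that question calls for both media and, ideally, uncultured fecal cells. Here the serum is being tested, and the bacteria serve only as an indicator. No claim about their behavior in a host is being made. Keep using LB, which also preserves the comparison with the acceptance record.

1. Grow the indicator in LB at 37°C to the growth phase used for lot acceptance.
2. Wash the cells twice in PBS and dilute them to about 10⁶ CFU/mL in PBS with calcium and magnesium. Use this one suspension for every tube.
3. Prepare suspect serum, properly stored serum, and a portion of each inactivated at 56°C for 30 minutes.
4. Mix one part cells with nine parts serum in replicate tubes, or use the acceptance protocol's concentration if it differs. Incubate at 37°C.
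5. Plate serial dilutions at zero, one and three hours.
6. Calculate F = CFU(t)/CFU(0). For each serum, express complement activity as log₁₀(F in inactivated serum/F in untreated serum). Treat empty plates as below the detection limit.
7. If both sera kill to below that limit, compare serial dilutions of them, since strong killing can conceal a partial loss of activity.
8. Repeat the comparison on another day.

Replace the suspect serum if it consistently kills less than the properly stored aliquots and misses the acceptance limit. If both pass and agree, the thaw has caused no loss that this assay can detect. If both fail, check the inoculum, buffer and indicator stock before blaming the freezer. If counts fall sharply in the inactivated tubes, look for incomplete inactivation or a cause of death other than complement.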